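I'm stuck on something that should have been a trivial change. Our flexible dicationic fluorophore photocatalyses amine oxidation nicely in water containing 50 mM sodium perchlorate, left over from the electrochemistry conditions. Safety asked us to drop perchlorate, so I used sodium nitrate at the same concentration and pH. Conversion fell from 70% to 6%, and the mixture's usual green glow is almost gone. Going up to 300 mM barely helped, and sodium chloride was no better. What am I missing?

The perchlorate was almost certainly aggregating your dye. Large, weakly hydrated anions pair with dications and pack them into particles, restricting the motions that otherwise waste the excited state. Nitrate and chloride are much poorer at this, so the dye stays dissolved and loses both its glow and its activity.

I'd try these replacements in order:

1. Sodium or potassium hexafluorophosphate is the best bet, and often works at lower concentration. Screen 1, 5, 20 and 50 mM, using fresh solutions and avoiding hot acid, which releases HF.
2. Sodium triflate or lithium bistriflimide resists hydrolysis better. Triflate may need 50 mM or more, while bistriflimide may need only a few millimolar.
3. If fluorinated salts are also unwelcome, try sodium dodecyl sulfate at about two equivalents per dye, or a little polystyrene sulfonate.

Avoid iodide, thiocyanate and tetraphenylborate, which can be oxidised in place of your amine.

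For a quick check, titrate hexafluorophosphate into the failed mixture under a 365 nm lamp. The green glow should return, and light scattering should rise with it. Then run reactions at the lowest concentration giving full emission and one level either side, since the brightest sample isn't necessarily the most active. Add the salt last with rapid stirring, and back off if flakes settle.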